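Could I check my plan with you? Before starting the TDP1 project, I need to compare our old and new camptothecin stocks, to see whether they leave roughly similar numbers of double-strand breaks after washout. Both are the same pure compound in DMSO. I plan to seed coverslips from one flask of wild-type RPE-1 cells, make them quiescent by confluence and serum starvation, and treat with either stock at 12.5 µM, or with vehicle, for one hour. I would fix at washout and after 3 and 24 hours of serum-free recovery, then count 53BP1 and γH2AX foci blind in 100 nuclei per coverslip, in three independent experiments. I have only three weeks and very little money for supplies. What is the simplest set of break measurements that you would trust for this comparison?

The first thing to settle is whether your quiescent cells will give a signal, since most camptothecin breaks arise during replication. Trapped topoisomerase I also produces double-strand breaks through transcription, and 12.5 µM for an hour should give countable foci. Quiescence helps you by removing the intense S-phase staining, and serum-free recovery keeps division from diluting the counts.

Could the foci mislead you? γH2AX alone is not specific to double-strand breaks, but you also have 53BP1, and your vehicle samples account for pre-existing 53BP1 bodies. Foci remain an indirect measure, yet both stocks contain the same compound acting on the same cells, so any bias in signaling should apply equally. A neutral comet assay would add work and probably be too insensitive for so few breaks.

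Counts also reflect formation opposed by repair, so a single time could deceive you. Your washout, 3-hour and 24-hour samples already cover both induction and clearance.

Finally, the response may flatten at this dose, because camptothecin suppresses the transcription that generates these breaks and triggers degradation of its own target. A somewhat weaker stock could therefore give the same counts. That would matter if you were certifying equal concentrations, but you are asking whether the stocks leave roughly similar damage under this treatment, which you measure directly.

I would run your plan as written, with blind counts of 53BP1 and γH2AX foci at the three times, comparing the stocks above vehicle and treating the three experiments as your replicates. I expect both to give a clear rise at washout, a decline by 3 hours and near-background counts by 24 hours. I am fairly sure that they will match, and more confident that this design would reveal a large difference in breaks. You need no additional assay.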